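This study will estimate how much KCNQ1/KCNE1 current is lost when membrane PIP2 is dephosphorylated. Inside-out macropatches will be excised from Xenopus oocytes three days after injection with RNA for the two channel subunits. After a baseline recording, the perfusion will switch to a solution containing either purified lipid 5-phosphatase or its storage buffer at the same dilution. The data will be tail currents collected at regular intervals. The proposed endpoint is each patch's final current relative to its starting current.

**Choice of reference.** Normalising to starting current fails when the enzyme has already acted on the membrane. This can occur in cells expressing Pseudojanin and its anchor, because that phosphatase is active without rapamycin and can suppress most KCNQ1/KCNE1 current in advance. Findings on this are not uniform across laboratories, and users of that system should check uninduced current density against a catalytically dead control. In the present design, the phosphatase first meets the membrane when the perfusion switches. It cannot have lowered the baseline, so within-patch normalisation will be used as proposed.

**Procedure.**

1. Patches will be assigned randomly to enzyme or buffer, with both treatments represented in every oocyte batch.
2. Eligibility will require a stable seal and a tail current clearly resolved above noise, judged before treatment.
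3. The solution switch will occur at the same interval after excision in both arms, because this current runs down spontaneously in excised patches.
4. Baseline will be the mean leak-subtracted peak tail current from the last three sweeps before the switch. The final value will be the mean of three sweeps at an exposure time fixed before data collection.
5. The remaining fraction will be calculated for each patch as R = final current / baseline current.
6. Loss attributable to the enzyme will be estimated as 1 − (mean R with enzyme / mean R with buffer). This comparison carries the most weight, since rundown would otherwise be credited to the enzyme.
7. The estimate will be reported with a 95% confidence interval that accounts for patches sharing an oocyte or batch. Individual time courses and all exclusions will be shown.

**Interpretation.** A greater decline with enzyme than with buffer will be taken as evidence that PIP2 supports the current. It will not be presented as a measurement of binding affinity.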